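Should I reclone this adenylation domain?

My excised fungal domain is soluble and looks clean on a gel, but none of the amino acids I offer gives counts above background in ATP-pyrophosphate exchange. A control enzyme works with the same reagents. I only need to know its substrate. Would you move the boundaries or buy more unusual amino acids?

Do neither yet. Exchange depends on reversing adenylation, which a functional domain may barely do. Repeat your whole panel with hydroxylamine trapping, which detects the forward step. Incubate enzyme, amino acid, ATP and magnesium with 150 mM hydroxylamine (pH 8, 30 °C, 16 hours), add acidic ferric chloride, spin, and read at 540 nm against matching no-enzyme blanks.

Confirm the best hit by intact mass, using a construct with its phosphopantetheinylated carrier. Keep amino acid and ATP near two equivalents, because some domains otherwise attach several residues and obscure the single addition.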